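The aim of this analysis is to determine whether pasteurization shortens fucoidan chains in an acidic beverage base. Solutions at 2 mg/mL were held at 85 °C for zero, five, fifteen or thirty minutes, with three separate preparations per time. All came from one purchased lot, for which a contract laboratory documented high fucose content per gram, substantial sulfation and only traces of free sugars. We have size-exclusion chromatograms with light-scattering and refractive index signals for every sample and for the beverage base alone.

A hasty report that marked these molecular weights as belonging to an unverified substance would discard sound evidence. That caution applies when a powder is known only by its label, size and general carbohydrate bands, all of which can look convincing without any fucoidan. Here an outside laboratory has confirmed fucose and sulfate in the single lot used. We will therefore cite its report and interpret the chromatograms directly, without repeating the composition work.

Every run will be processed with the same refractive index increment, baseline rules and integration criteria, using the beverage blank to exclude unrelated peaks. We will calculate weight-average molecular weight and mass recovery for each preparation. Each heated value will be divided by the unheated mean and plotted against time with confidence intervals, treating separate preparations as the replicates.

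Falling molecular weight with later elution and steady recovery will be read as chain shortening. Any loss of recovery will be reported alongside it. Conclusions will concern chain size alone, since biological activity was not measured.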